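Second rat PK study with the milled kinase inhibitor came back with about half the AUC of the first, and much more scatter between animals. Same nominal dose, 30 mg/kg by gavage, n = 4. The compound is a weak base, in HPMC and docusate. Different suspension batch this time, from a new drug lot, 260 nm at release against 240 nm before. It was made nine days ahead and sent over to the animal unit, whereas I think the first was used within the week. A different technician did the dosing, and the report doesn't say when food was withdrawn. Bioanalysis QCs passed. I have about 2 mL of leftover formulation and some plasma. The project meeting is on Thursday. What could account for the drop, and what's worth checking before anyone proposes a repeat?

My best bet is underdosing from a settled or aggregated suspension, followed by feeding differences.

1. Ask the technician about mixing, dose volumes, regurgitation and food. Food alters gastric pH and emptying, which matters for a weak base.
2. Inspect the leftover, resuspend it and assay three aliquots. High or low potency suggests uneven withdrawal or a preparation error.
3. Check size and examine an undiluted drop by microscopy, since crystal growth during storage or transport could reduce absorption while DLS and assay look normal. It is less likely if the compound barely dissolves in the vehicle. The 20 nm release difference would not explain the drop.
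4. Compare both drug lots by XRPD, and check salt and potency corrections.
5. Overlay individual profiles. One or two low animals suggest misdosing, while consistently later peaks suggest food.

Save the plasma for now. On Thursday, call the drop unexplained unless these checks settle it. Any repeat needs fresh, stirred, assayed suspension and matched fasting.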